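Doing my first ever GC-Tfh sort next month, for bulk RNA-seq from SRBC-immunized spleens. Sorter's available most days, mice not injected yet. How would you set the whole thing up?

I'd sort on day 7 after about 2 × 10^8 fresh, washed SRBC intraperitoneally, using four or five mice as separate replicates. Rehearse first with one immunized and one naive mouse to check gates, yield and RNA quality.

- Dissociate mechanically and enrich CD4 cells by negative selection.
- Stain CXCR5 with a bright fluorophore for 30 minutes at room temperature, then keep everything cold.
- Gate live CD4+ B220-negative CD44hi CXCR5hi PD-1hi singlets. Exclude Tfr with a Foxp3 reporter, or less completely by removing CD25+ and GITRhi cells.
- Collect CD44hi CXCR5-negative cells for comparison.
- Using a 100 µm nozzle, sort 10,000 cells per population into TRIzol LS for low-input libraries.

In some models this gate fills before germinal centers form, so confirm at rehearsal that germinal center B cells are present and Bcl6 intensity clearly exceeds that of CXCR5-intermediate cells.

Check purity on a separate aliquot sorted into buffer, and prepare all libraries together to avoid batch effects.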